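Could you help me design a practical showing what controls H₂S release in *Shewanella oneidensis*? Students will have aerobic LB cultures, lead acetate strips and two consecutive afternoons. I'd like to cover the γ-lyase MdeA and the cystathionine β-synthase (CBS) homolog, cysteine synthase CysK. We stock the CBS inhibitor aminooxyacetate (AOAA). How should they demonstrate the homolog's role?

Be careful about equating a drug response with its named target, since other affected processes enter the same reading. Drugs used to measure cellular recycling can alter reporter counts even in cells unable to recycle, possibly through side effects. Your other process is sulfide consumption by CysK, which shares CBS's cofactor. Students expecting fading would think they had failed.

Teach CysK as a sink. Even in LB, 50 μM AOAA increases H₂S, most likely by inhibiting CysK, and deleting cysK increases it too. Have them compare untreated, treated, deletion and complemented cultures after about 20 hours. Keep control strips pale enough to reveal darkening, and correct for cell density.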